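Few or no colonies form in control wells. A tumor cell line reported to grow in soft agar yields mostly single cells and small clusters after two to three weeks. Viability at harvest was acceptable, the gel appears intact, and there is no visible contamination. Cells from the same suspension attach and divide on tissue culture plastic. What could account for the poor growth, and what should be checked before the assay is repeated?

The likeliest cause is agar that was too hot at mixing, which cells plated on plastic never experience. Check these in order:

- Heat injury leaves cells dark and shrunken by the next day. Measure the temperature before mixing, aiming for 37°C with low-melting agarose or 40°C with agar.
- A stiff or underfed gel leaves cells bright but stalled. Use 0.3 to 0.35% over a 0.6% base, make it with 2X medium to keep full strength and 10% serum, and feed twice weekly.
- Seeding may be too sparse. Compare 5,000, 10,000 and 20,000 cells per six-well well, allowing four weeks.
- Several days in low serum before harvest may suppress colonies, even in full-serum agar. This may not hold for every line, so if yours had reduced serum, compare with cells kept in 10%.
- The stock may have changed. Thaw an early, authenticated, mycoplasma-free vial.

Run a reliable line such as HCT116 alongside, grown in full serum. If both fail, suspect technique or reagents. If only yours fails, try 20% serum or the published supplements.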